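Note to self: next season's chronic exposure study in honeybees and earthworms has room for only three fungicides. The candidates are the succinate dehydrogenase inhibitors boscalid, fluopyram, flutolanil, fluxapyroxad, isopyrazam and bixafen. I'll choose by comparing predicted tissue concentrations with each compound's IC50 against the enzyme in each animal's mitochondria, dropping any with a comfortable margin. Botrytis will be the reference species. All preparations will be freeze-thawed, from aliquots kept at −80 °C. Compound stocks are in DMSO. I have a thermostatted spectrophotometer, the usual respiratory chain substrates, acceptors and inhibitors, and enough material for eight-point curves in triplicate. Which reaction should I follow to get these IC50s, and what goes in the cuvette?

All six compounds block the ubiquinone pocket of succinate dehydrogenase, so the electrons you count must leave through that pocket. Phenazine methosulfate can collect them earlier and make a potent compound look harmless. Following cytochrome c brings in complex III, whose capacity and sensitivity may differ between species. The remaining option, a short-chain quinone feeding the dye DCPIP, puts a competitor into the very pocket you are testing.

Which error can you better afford? Extra inhibition at complex III would make you keep a compound, and it can be tested separately. Competition from added quinone would make a compound look weak, so you might discard it for good. Holding the dose constant would not help, because you are comparing absolute IC50s with tissue concentrations. Only measurement could give the size of that bias, but its direction is reason enough to rely on the membrane's own quinone.

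Follow cytochrome c reduction from succinate at 550 nanometers, omitting quinone and antimycin. The cuvette needs 25 millimolar phosphate at pH 7.4, 0.1 millimolar EDTA, 10 millimolar succinate, 0.3 millimolar cyanide and 3 micromolar rotenone. Warm the membranes in this, incubate with fungicide at equal DMSO, and start with 40 micromolar oxidized cytochrome c. Fit the rate that 10 millimolar malonate abolishes.

Match uninhibited activity across species, and run parallel curves on 20 millimolar glycerol-3-phosphate, which bypasses complex II. Much weaker inhibition there assigns the effect to succinate dehydrogenase. I am fairly confident this gives the more trustworthy margins.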